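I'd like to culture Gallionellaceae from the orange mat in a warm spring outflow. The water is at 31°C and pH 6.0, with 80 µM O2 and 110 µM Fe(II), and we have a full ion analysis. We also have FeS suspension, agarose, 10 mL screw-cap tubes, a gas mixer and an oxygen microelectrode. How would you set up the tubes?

Start from the fact that these organisms turn a dissolved food into a heavy solid. Such cells tend to finish wherever the solid collects, so that is the spot that must resemble their habitat. In liquid over a flat plug, they probably follow their oxides onto FeS, where oxygen is all but absent, and they enrich poorly. A semisolid overlay holds them up, but its growth band has far less oxygen and iron than your spring.

I would use liquid, with an FeS-free shelf to catch them. Match the medium to your Na, K, Mg and Ca, include about 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals, and adjust pH and alkalinity with bicarbonate and CO2 after autoclaving.

Let 1–2 mL of medium with 0.5% agarose set in each tube. Mix FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. Set 0.5–0.8 mL on one side with the tube tilted 45°, leaving part of the base bare, then add 4 mL of liquid.

Leave air in the headspace, because oxygen declines with depth and a field-level gas mix would probably leave the shelf short. Before inoculating, track shelf O2 and Fe(II) in blanks for two weeks, and try another plug size or liquid depth if they miss your spring's values.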